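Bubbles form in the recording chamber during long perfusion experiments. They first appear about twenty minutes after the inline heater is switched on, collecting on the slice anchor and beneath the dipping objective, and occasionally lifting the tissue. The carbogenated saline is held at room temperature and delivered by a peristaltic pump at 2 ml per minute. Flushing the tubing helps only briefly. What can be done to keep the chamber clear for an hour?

The saline is almost certainly outgassing, because gas dissolved at room temperature becomes less soluble in the heater.

1. Keep the reservoir in a water bath 1 to 2 °C above chamber temperature, carbogenating it there for 20 to 30 minutes beforehand and throughout. This usually solves it.
2. Shorten and insulate the tubing so the heater can run cooler.
3. If bubbles persist, fit a small bubble trap between heater and chamber.
4. Clean and prewet the anchor and objective, since grease and dry surfaces seed bubbles.

Test for an hour without tissue. Bubbles already present upstream of the heater suggest a leaking connector on the pump's suction side or an intake too near the gas stone. Avoid degassing the saline, which removes oxygen and shifts the pH.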